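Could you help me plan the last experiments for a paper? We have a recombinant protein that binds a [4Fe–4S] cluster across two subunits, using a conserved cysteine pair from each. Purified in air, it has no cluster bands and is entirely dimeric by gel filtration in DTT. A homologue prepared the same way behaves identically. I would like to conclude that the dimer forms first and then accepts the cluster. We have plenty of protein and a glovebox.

Hold that conclusion until you know whether the dimer survives metal removal. Both proteins could have collected a colorless metal that ties their cysteines together despite the DTT.

Start by leaving an aliquot overnight at room temperature in 100 mM dipicolinic acid with 25 mM MOPS, pH 7.0. Compare it with untreated material, matching the column, concentration and degassed reducing buffer. This matters most, because dissociation could reverse your proposed order.

Meanwhile, change the conserved pair to alanines and verify folding by NMR or circular dichroism. A mutant that is monomeric regardless of treatment places the link at those residues.

If stripping yields monomer, remove the chelator and incubate overnight in the glovebox with 5 mM DTT and up to a twelvefold excess of ferric chloride and sodium sulfide. Desalt and size promptly, since clusters can decay within hours. Look for partial conversion to colored dimer, absent in the mutant. Assay iron and acid-labile sulfide. If only dimers carry cluster, clusters per dimer equal bulk iron per two subunits divided by 4f, where f is the fraction of protein in dimers.

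Support for this artifact is narrow, so measure metals before and after chelation. Keep your original model if the dimer withstands both verified stripping and mutation.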